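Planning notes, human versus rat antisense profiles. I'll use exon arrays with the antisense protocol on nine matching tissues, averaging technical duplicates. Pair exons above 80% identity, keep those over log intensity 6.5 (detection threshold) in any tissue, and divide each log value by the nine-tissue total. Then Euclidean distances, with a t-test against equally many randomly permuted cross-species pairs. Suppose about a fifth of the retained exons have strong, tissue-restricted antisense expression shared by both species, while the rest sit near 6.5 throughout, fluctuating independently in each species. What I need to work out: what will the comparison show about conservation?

An RNA molecule's strand identity is most vulnerable during reverse transcription, when its new cDNA can be copied again and make sense RNA look like antisense. That could mimic conservation, but it would have to account for most of your strong signals. You have stipulated real shared antisense expression, so it doesn't overturn this prediction. In real data, actinomycin D during first-strand synthesis limits that copying.

The other concern is that dividing log values by their total makes near-threshold exons almost flat, at about one ninth per tissue. They will look similar across species despite being unrelated. However, they look equally similar after permutation, so they dilute the difference without creating one. Could they drown it? As a rough illustration, take noise of 0.3 log units and a four-unit peak in one tissue. Two flat profiles, or two matching peaks, lie about 0.02 apart, whereas a peak and a flat profile lie about 0.06 apart. Shuffling makes about 32% of pairs peak against flat and another 4% peak against peak, usually in different tissues. The mean distance therefore rises from roughly 0.02 to 0.035, which is easily detected with hundreds of exons or more.

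You should find that orthologous pairs are significantly closer than permuted pairs, correctly indicating conserved antisense profiles. The difference will come from the tissue-restricted fifth, so it won't mean that most exons are conserved. Plot both distance distributions, where the permuted set should have an extra tail of large values, and report the strongly expressed subset separately.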